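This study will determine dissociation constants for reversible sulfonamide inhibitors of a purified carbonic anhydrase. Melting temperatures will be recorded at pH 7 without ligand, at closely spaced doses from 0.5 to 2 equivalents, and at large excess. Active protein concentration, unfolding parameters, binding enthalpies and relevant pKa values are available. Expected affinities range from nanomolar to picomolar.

Melting shifts reflect the coupling of binding to unfolding, which at equilibrium raises Tm even past saturation. Picomolar ligands can instead level off at 1:1, conceivably through slow dissociation. Including that plateau overestimates Kd, because inferred Kd is proportional to free ligand at any given Tm. Curve shape will therefore determine the analysis.

1. Curves that continue rising will be fitted in full with a ligand-depletion model, holding thermodynamic parameters fixed.
2. For curves that level off at one equivalent, the model will be constrained through the zero-ligand Tm and the first saturated measurement. Subsequent points will be displayed only.
3. Plateaus starting well above one equivalent will be investigated for limited solubility and will not be anchored.

Because anchoring is empirical and sparsely tested, those titrations will be repeated at pH 5 with matching unfolding parameters. We will calculate Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))], where pKs describes the sulfonamide and pKz the zinc-bound water. Acceptance requires roughly twofold agreement between conditions. Calorimetry at pH 10, where binding should be nanomolar, will test accuracy independently.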